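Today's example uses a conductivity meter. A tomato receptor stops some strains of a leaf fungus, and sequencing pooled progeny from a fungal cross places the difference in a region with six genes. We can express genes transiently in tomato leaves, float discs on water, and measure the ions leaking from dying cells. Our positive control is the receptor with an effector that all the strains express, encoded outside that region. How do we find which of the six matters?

Test every candidate allele with receptor plus that effector in your first screen, as well as with receptor alone. Mapping sees only differences, so it misses a shared effector and may have found a suppressor. Paired with just the receptor, a suppressor has no death to prevent and looks inert. Hold the effector dose constant, balance the mixtures with a neutral construct, and look for leakage falling below the positive control. If only the colonising strain's allele lowers it, even partly, and neither allele changes background leakage, you have evidence for suppression.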